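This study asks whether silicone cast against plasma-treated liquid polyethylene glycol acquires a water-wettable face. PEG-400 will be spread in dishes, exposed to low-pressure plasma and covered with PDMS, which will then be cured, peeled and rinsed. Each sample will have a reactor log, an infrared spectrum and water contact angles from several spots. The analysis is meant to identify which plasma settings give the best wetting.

Settings will be compared only at a PEG depth of 20–30 μm. Beyond roughly 50 μm, expect hydrophobic silicone, probably because the plasma-formed skin sinks when its wrinkles cannot rest on the floor. Such failures could be wrongly blamed on the plasma.

Each dish will be plasma-activated, weighed, flooded, drained face down at 35° under vacuum for about an hour, and reweighed. We will require 2.2–3.4 mg/cm² of remaining PEG and adjust draining accordingly. Because this window rests on limited evidence, we will also plot contact angle against remaining mass per area.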